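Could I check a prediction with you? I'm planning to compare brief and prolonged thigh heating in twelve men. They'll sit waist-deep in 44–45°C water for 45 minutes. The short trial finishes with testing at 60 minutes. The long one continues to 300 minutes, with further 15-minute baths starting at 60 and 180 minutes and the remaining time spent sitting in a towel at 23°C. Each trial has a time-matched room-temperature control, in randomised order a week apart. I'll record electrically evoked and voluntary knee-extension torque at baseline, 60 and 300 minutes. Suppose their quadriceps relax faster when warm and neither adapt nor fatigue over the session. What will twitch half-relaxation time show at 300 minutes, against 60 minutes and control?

With adaptation and fatigue excluded, half-relaxation time should follow quadriceps temperature at the moment of testing. The first 45-minute bath would plausibly raise deep muscle temperature by roughly 3–4°C, and most of that should remain 15 minutes later. At a rough 4–7% shortening per degree, half-relaxation time at 60 minutes should be some 10–25% below control.

The question is whether that heat lasts. The later baths run from 60 to 75 and from 180 to 195 minutes, giving only 30 minutes of heating against 210 minutes out of the water. Each is followed by 105 minutes at 23°C, including the stretch immediately before the final test. A thigh loses excess heat through its skin and circulation with a time constant of very roughly an hour. Over 105 minutes, that leaves about a sixth of the excess, or about a third if cooling is slower, with a 90-minute constant. Retaining most of it would require a time constant of several hours, which a towel is unlikely to provide.

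The top-up at 180 minutes also starts from a largely cooled muscle, and 15 minutes is too short to restore the original deep temperature. If it brings the excess to roughly 2–3°C, only about 0.3–1°C should remain at 300 minutes. Control thighs may cool a little during five hours of sitting, but the heated thighs are drifting towards that same resting state, so this will not preserve the gap.

Half-relaxation time at 300 minutes should therefore be clearly longer than at 60 minutes and close to the time-matched control, perhaps still a few percent shorter. This would reflect cooling, although it could easily be mistaken for adaptation to prolonged heat. Testing sustained heating requires much more frequent baths, for example 15 minutes in every 30, with the last ending 15 minutes before testing to match the first measurement. Intramuscular temperature should be confirmed at both tests and core temperature monitored for safety.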